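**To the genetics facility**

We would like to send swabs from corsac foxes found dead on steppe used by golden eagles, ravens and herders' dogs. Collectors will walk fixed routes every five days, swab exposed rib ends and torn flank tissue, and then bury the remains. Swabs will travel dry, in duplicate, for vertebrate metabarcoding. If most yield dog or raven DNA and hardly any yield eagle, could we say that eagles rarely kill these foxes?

**Reply**

You would be sampling the surfaces that later visitors have worked over most. Such surfaces tend to record recent contact, while traces of the first encounter disappear with the material that carried them. Your swabs would therefore show who fed. An eagle kill finished by dogs could be read as a dog kill, so that result wouldn't show eagle predation to be rare.

Please send us something from a more sheltered place. In Arctic foxes, feathers can stay in the mouth after the fatal wounds are eaten, probably because the fox bit the eagle. I suspect corsacs could do likewise, but you would need kills confirmed by tracks or cameras to find out.

Ask collectors to record whether the jaws are closed and open them before shifting the head. They should photograph any feathers and bag them dry, apart from loose ones nearby. We can then identify them, which matters because they might come from a meal or a raven.

Before burial, swab any neck and shoulder wounds and skin that region for talon punctures with hemorrhage, even if the skull is undamaged. Don't attribute cut ribs to dogs without tooth marks, as feeding eagles sever them too. Treat eagle feathers in the mouth as probable predation unless something indicates another killer, and feeding traces alone as undetermined.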